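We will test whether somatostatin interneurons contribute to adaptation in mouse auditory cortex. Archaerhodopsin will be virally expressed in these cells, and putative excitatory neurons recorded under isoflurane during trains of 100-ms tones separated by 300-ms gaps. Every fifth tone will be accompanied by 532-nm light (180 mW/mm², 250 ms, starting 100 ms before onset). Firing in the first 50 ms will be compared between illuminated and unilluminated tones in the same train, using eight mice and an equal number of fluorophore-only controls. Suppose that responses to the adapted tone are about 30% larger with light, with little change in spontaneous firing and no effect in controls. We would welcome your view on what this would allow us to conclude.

The natural reading is that somatostatin interneurons help hold down the response to a repeated tone, so silencing them restores part of it. The stable spontaneous rate argues against a general rise in baseline firing, and the fluorophore-only controls argue against heating or a visual response to the light.

This reading could be undone if silencing outlasted each pulse and altered the unilluminated tones used as the baseline. The timing makes that unlikely. Tones begin every 400 ms and the light ends 150 ms after tone onset, leaving 250 ms before the next tone. The archaerhodopsin current stops within roughly tens of milliseconds, and any rebound firing should largely have subsided within that gap. The lasting ionic changes associated with prolonged pumping are much less of a concern with 250-ms pulses given once every two seconds.

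The direction and size of any carry-over matter too. Lingering disinhibition would raise the light-off responses and make the measured effect an underestimate. Rebound inhibition or extra synaptic depression could lower them, but would mainly affect the first of the four unilluminated tones, since the others begin 650, 1,050 and 1,450 ms after the light ends. With all four averaged, that first response would have to fall by roughly 90% to create an apparent 30% enhancement by itself. That is implausible after such a brief pulse, so the within-train comparison is sound.

The straightforward interpretation holds. Provided the effect is consistent across mice, you could conclude that somatostatin interneurons contribute to suppressing excitatory responses to the adapted tone under isoflurane, with those responses being about 30% larger when this inhibition is reduced. That supports a role in setting the adapted response level, while leaving open how much the same cells also restrain responses to unadapted tones.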